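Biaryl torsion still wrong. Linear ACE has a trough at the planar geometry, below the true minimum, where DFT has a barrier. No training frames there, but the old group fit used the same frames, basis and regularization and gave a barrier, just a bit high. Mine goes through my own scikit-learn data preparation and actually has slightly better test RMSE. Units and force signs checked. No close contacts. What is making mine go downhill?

I suspect your scikit-learn preparation is centring the energies or fitting an intercept, which discards the isolated-atom reference. That makes free atoms as stable as the molecule, so the fit builds no deep binding well. This is probably why it can go downhill along an unsampled torsion while scoring slightly better on test frames. Check that your energy targets are several negative eV per atom. Ridge fits an intercept by default, so set fit_intercept=False and subtract only the isolated-atom energies, without centring the targets or columns.

The next candidate is a change in the effective regularization. StandardScaler centres and rescales each column, so the same ridge strength penalizes different things, and it cancels any smoothness prior applied by column scaling. Wiggly basis functions then become cheap, which can improve test RMSE while ruining the unsampled planar region. Refit without the scaler, keeping the old smoothness prior. After that, check the energy and force weights, including any per-atom normalization. Remember that sample_weight multiplies squared residuals, so row multipliers must be squared.

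The quickest test is to pass the old weighted matrix, targets and penalty straight to your solver, with the intercept off. Once that reproduces the barrier, restore your steps one at a time, plotting the torsion after each. If it doesn't, compare solver tolerances and the definition of the ridge parameter.

Whichever it is, add 20 to 50 DFT frames at and around planarity, from a constrained scan with small random displacements. The old fit was extrapolating too, so this should also improve its high barrier. Keep a few scan points aside for validation, because your present test set cannot see this error.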